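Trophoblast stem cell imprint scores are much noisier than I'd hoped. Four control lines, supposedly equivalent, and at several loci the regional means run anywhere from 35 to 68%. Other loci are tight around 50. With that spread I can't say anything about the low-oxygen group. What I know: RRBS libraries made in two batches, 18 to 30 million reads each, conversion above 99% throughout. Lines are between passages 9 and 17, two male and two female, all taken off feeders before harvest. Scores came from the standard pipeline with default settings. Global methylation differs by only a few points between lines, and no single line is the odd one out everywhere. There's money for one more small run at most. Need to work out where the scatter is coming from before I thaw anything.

My best bet is that the pipeline is averaging different CpGs in different lines. RRBS coverage is patchy, and default windows can include flanks that aren't imprinted. I can test that without thawing anything.

1. I'll start by plotting methylation and depth per CpG at noisy and tight loci, then rescore using only CpGs inside established germline DMRs with at least 10 reads in every line. If the spread collapses, it was the scoring.
2. Too few molecules is the next suspect. With 20 independent reads, a true 50% can easily read 30 to 70%, and CpGs on one fragment aren't independent. Catalogued boundaries can miss part of a DMR, so at thin loci I'll check gaps between intervals and 1 to 2 kb either side. If an adjoining, well-covered run sits near 50% in controls and allele-specific data support it, I'll include it for all samples. I'll drop loci that stay thin, but won't deduplicate by position, which discards valid RRBS reads.
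3. If scores split by batch, I'll compare insert sizes and M-bias plots, and check that filled-in MspI ends were trimmed. I also need to confirm that batch isn't confounded with oxygen.
4. Differences that survive may be real, from culture drift or, if the lines are human, polymorphic placental imprinting. I'll check against passage and sex, split reads by SNP where possible, and compare low oxygen with control within each line.

If depth is the limit, the last run goes on bisulfite amplicons from leftover DNA, with both groups in one batch, duplicate PCRs and two tight loci as controls.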